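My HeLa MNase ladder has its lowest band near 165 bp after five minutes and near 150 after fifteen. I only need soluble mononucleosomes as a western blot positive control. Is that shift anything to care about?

No, that shift is normal, and either digest will work as your positive control. MNase cuts the linker first, leaving particles with about 165 bp of DNA, then trims the ends back towards the 147 bp protected by the core. The core histones are the same in both and will run identically on an SDS gel.

I'd use the fifteen minute digest, since it will usually give more soluble mononucleosomes. Stop it with about 5 to 10 mM EDTA, chill, spin for ten minutes at top speed and keep the supernatant. Around 0.5 to 1 µg by DNA content is plenty for most histone antibodies, and single-use aliquots keep well at -80°C. If you're blotting for H1, take the five minute sample instead, because H1 tends to be lost as the linker is trimmed.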